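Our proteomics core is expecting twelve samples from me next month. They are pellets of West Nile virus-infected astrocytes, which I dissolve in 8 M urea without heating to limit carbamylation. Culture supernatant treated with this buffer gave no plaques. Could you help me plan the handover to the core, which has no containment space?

Calling those samples inactivated would mistake a supernatant result for evidence about cells. Strong denaturants can leave infected cells infectious where mild NP-40 leaves nothing detectable. This happens with hantaviruses, although the evidence is limited and your virus needs its own test.

Inside containment, treat replicates of your largest pellet with your smallest buffer volume. Dilute and ultrafilter twice at 100 kDa, culture the retained material for at least 7–9 days, and plaque-assay the supernatant with immunostaining. Saline-treated infected cells and virus-spiked, processed uninfected lysate must both yield virus. Ship only with every treated replicate negative and biosafety approval.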